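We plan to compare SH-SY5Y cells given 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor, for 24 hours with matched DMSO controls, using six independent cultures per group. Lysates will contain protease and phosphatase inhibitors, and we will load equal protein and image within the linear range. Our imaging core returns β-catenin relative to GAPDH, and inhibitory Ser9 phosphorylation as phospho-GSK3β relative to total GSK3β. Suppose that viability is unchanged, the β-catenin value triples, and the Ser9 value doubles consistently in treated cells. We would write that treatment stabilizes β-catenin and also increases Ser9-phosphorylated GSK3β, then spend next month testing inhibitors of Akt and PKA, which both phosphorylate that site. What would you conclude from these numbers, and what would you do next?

Your two values are different kinds of measurement, so take them separately. β-catenin is compared with GAPDH, and with equal loading, linear imaging and unchanged viability, a tripling is hard to attribute to handling or cell loss. GSK3 normally marks β-catenin for destruction, so stabilization is a sound reading, although you have measured accumulation and not half-life.

The Ser9 result might look suspect because CHIR99021 occupies the ATP site and needs no Ser9 phosphorylation to work. However, feedback onto kinases or phosphatases could raise it within a day, so that objection fails. Dephosphorylation during lysis is covered by your inhibitors, and consistency across six cultures makes chance unlikely.

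The denominator is harder to dismiss. Dividing phospho by total protein works as a measure of added phosphate in brief stimulation experiments, where the amount of protein has little time to change. You are treating for 24 hours with a drug that binds the very protein you divide by. Inhibitors can alter their target's turnover, and I know that GSK3β carries a tyrosine autophosphorylation associated with its stability. If total GSK3β halved while the Ser9 signal stayed constant, your core would return exactly this doubling. The ratio could even double while the Ser9 signal fell. I cannot tell whether this has happened, but it is a real risk, and replication would reproduce it faithfully.

For now, I would write that β-catenin accumulates and that the ratio of Ser9-phosphorylated to total GSK3β doubles. I am confident of that wording, whereas an increase in the amount of phosphorylated protein has not been shown.

Before starting the inhibitor work, ask the core for the underlying band intensities, and express phospho-Ser9 and total GSK3β separately against GAPDH for each culture. This probably needs no new experiment. If phospho-Ser9 itself rises with total roughly steady, your sentence stands and Akt and PKA are sensible candidates. If total falls while phospho-Ser9 is flat or lower, spend next month on why GSK3β is being lost. Let those two numbers decide before you order anything.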